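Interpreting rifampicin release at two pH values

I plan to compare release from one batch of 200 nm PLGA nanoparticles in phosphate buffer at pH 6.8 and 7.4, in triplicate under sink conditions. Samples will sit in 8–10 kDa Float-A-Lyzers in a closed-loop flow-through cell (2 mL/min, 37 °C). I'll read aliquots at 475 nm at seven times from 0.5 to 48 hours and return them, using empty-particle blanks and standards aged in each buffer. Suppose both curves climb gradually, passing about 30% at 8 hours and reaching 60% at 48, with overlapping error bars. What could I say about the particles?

A rifampicin molecule begins in or on a PLGA particle. Water and phosphate cross the dialysis membrane readily, so the particle experiences the intended pH early in the run. Surface drug dissolves quickly, while buried drug must diffuse through hydrating polymer.

Once free, the molecule waits inside the dialysis tube, sheltered from the flow, until it crosses the membrane. If that wait dominated, both curves would describe the apparatus. However, at 823 Da it is well below the cutoff, and its escape half-time is probably, as a rough estimate, one to a few hours. Reaching only 30% at 8 hours corresponds to a half-time of about 16 hours, and the later rise to 60% corresponds to about 50 hours. Transport would have to be many times slower than expected to explain this, although it will blur an initial burst. A free-drug run would quantify that lag.

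Outside, the molecule circulates in warm buffer for up to two days, briefly visiting the cuvette and returning, so sampling removes nothing. It may oxidise or hydrolyse at a pH-dependent rate, but the standards aged in each buffer experience much the same chemistry. The remaining mismatch in exposure time is unlikely to conceal a large difference in release.

The particles can reasonably be said to give sustained release, about 60% over 48 hours, with no detectable difference between pH 6.8 and 7.4. That is plausible for PLGA over such a narrow range. The earliest points include some membrane delay, and the result does not establish behaviour at more acidic pH.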